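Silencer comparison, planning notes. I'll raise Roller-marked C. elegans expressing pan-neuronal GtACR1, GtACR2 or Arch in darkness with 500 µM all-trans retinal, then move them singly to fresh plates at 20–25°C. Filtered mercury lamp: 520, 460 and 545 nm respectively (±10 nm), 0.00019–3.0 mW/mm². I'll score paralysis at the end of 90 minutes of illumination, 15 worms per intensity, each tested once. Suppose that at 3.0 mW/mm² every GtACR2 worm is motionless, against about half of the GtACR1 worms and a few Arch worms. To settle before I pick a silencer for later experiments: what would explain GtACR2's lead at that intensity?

Let's start with what each worm receives. At 3.0 mW/mm² for 5,400 seconds, we deliver about 16 J/mm², or 1,600 J/cm². That energy is matched across lines, but the colour isn't: only the GtACR2 worms get blue light, so silencer and wavelength change together.

Could the light alone stop a worm? C. elegans is much more sensitive to blue than to green. At first it flees, through the LITE-1 response, which would work against apparent silencing. With sustained intense blue light, however, photochemical damage leads to paralysis and death, and added retinal may worsen this. To explain the lead, light would only have to stop the half or so of worms that a GtACR1-like silencer leaves moving. Ninety minutes at this intensity could well stop them all, and our single endpoint scores a dead worm as a silenced one.

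Heating is a weaker explanation. We deliver equal power at all three wavelengths, worms and agar absorb little of it, and most Arch worms keep moving. Real differences in expression or sustained current could contribute, and anion channels plausibly outperform a proton pump, but we can't read GtACR2's potency from a condition likely to immobilise worms without it.

So the likeliest explanation for GtACR2's lead is blue-light toxicity, and we shouldn't choose it on this result. We should give the same exposures to Roller worms without opsin, raised on retinal, and to each opsin line without retinal. I'd expect the 460 nm controls to be largely motionless too. We should also score within the first seconds and check recovery in darkness, since true silencing starts quickly and reverses after brief exposure, whereas damage builds and persists. Then we pick the silencer that gives reversible paralysis at the lowest intensity, for the duration we need, while its controls still move normally.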